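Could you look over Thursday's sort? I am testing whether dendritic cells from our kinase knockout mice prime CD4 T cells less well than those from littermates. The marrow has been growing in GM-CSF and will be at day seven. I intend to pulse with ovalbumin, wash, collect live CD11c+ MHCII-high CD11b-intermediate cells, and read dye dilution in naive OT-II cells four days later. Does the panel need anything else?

Your panel will do. A high-MHCII gate is misleading when marrow is grown in FLT3L, where poorly priming CD115+ CX3CR1+ precursors fall among the cDC2s and must be sorted away. You used GM-CSF, and there the MHCII-high CD11b-intermediate gate already holds almost exclusively mature DCs.

Collect that population with identical gates for both genotypes. Count viable cells, titrate them against a fixed number of naive OT-II cells, and include unpulsed DCs as a control. Compare the proliferation curves, treating each marrow donor as one replicate.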